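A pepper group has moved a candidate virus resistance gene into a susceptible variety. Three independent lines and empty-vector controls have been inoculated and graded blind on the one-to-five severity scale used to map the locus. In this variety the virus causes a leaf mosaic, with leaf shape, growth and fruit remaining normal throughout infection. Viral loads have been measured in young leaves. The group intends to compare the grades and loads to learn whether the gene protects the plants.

Start with how a grade arises. A plant carries viral load V, and each symptom has its own response to that load, say a(V) and b(V). An overall grade behaves roughly like their sum or their maximum.

A gene that reduces load by a factor F changes these responses to a(V/F) and b(V/F). If b is still near its ceiling at V/F, the maximum hardly moves and the sum understates the relief of a. This is one possible, unproven, explanation for a gene suppressing one symptom while leaving another. Wherever symptoms diverge like that, they need separate scores.

These peppers, however, show only mosaic. There is no b, so the grade reduces to a(V), and no second symptom can conceal an improvement. Splitting the scale would return the same information.

The group should therefore use its existing grades as planned. Compare each line with the empty-vector controls by a Mann–Whitney test, correct for multiple comparisons, and calculate F as control load divided by line load. Reproducibly lower grades and loads in independent lines support resistance.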